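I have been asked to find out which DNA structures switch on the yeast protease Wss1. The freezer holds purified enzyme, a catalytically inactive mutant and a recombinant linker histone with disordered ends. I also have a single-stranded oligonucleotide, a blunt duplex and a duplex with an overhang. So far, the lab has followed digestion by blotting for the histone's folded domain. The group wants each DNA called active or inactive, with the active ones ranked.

What would I see if one DNA made Wss1 remove only a couple of kilodaltons? The shortened histone would keep its epitope and could merge with the intact band, so I might call a real activator inactive. SPRTN trims H1's C-terminus this way with short blunt duplexes. I cannot assume Wss1 does too, but my assay must be able to see it. That means putting the dye on the piece that leaves, and then looking for that piece.

1. I will make two substrates, each with one Cy5 on a cysteine at one extreme end. Comparing them will show which tail is cut preferentially, and I will use that version for ranking.
2. I will remove free dye thoroughly, because it could hide a small peptide.
3. Borrowing SPRTN conditions as a starting point, I will mix 2 µM enzyme, 1 µM histone and 2.7 µM oligonucleotide in 150 mM NaCl at pH 7.4 and 30°C, sampling over two hours. No-DNA, no-enzyme and inactive-mutant reactions will run alongside. Purifying the duplexes will guard against leftover single strands.
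4. I will run Tris-Tricine gels, keep the front on the gel, and scan whole lanes for fluorescence before staining.
5. I will call a DNA activating if any product, however small, accumulates above the no-DNA and no-enzyme controls. Products should rise as full-length signal falls. Cleavage with the inactive mutant would point to a contaminating protease.
6. I will divide full-length fluorescence by its time-zero value and fit F(t) = P + (1 − P)exp(−kt), where P is the plateau and k the rate constant. The ranking will use the initial rate, k(1 − P).

Fragment sizes and Wss1 autocleavage get separate entries in my report. My conclusions will cover only this substrate, these DNAs and this salt concentration.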